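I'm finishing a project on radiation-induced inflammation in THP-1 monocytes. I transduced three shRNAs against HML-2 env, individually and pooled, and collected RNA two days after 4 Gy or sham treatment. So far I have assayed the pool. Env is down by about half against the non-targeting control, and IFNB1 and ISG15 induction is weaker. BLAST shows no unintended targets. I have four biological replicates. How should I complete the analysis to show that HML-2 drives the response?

Writing "HML-2 drives the response" now could credit one family with the work of several. Endogenous retroviral double-stranded RNA activates interferon and NF-κB, which can in turn drive retroviral promoters. Lowering HML-2 might therefore lower families your hairpins never bind, and BLAST cannot reveal that. The evidence for such decreases is narrow and feedback is unproven, so find out what happens in your samples.

1. Choose about five other families by expression or radiation inducibility. This choice matters most, so include distant ones with no hairpin match. Lacking expression data, begin with HERV9NC, HERV4 and HERVK3.
2. Align and cluster the copies of each. Put primers where each cluster varies least, and make sure they cannot amplify HML-2.
3. Run the panel with env on your next plate. Include each hairpin alone and the pool, sham and irradiated, plus no-reverse-transcriptase controls.
4. Take ΔCt as family Ct minus reference Ct, and ΔΔCt as knockdown ΔCt minus matched control ΔCt. The fraction remaining is 2^(−ΔΔCt). Calculate confidence intervals across biological replicates. If a 20% loss would matter, a spared family needs a lower bound above 0.8.
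5. If others fall, report that reduced expression of several families after HML-2 targeting weakened the response. If they stay steady, report specificity within your panel.

To examine double-stranded RNA, immunoprecipitate it and measure each affected family relative to input. Use strand-specific reverse transcription as well, since antisense env can outnumber sense severalfold and ordinary assays merge them.

You could also try a plausible but unvalidated test of feedback. Blocking interferon or NF-κB signaling in control cells should lower the other families, and restoring it in knockdown cells should raise them. Matching results from your three hairpins would argue against off-target silencing while leaving feedback open.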